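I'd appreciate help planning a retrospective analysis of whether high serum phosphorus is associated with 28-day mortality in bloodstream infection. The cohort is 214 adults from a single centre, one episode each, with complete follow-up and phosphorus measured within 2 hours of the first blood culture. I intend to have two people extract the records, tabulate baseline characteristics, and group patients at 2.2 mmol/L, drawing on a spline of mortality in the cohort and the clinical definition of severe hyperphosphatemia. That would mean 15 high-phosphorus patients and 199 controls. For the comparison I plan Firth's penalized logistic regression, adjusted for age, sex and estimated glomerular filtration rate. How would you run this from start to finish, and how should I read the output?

Your cutoff deserves attention first, because choosing it partly from the mortality spline tends to inflate the odds ratio and overstate its precision, and Firth's method does not correct that. With 15 exposed patients, moving two or three could decide a borderline result. However, 2.2 mmol/L also has an independent clinical basis, and you aren't searching many thresholds for the smallest p-value. That limited selection is unlikely to manufacture a strong association.

High phosphorus also accompanies shock, acidosis and acute kidney injury, which estimated filtration rate captures imperfectly. These could explain much of the excess mortality, but that limits a causal claim and leaves your question about association intact.

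I would go ahead as planned. Fix the definitions and covariates, have both people extract independently, and reconcile discrepancies, checking units, haemolysis and dialysis status. Tabulate baseline characteristics, including illness severity, and report deaths and absolute risks in each group. Fit crude and adjusted Firth models, keeping age and filtration rate continuous, with profile penalized-likelihood intervals. Disclose how the cutoff was chosen, show the spline, and repeat the model with continuous phosphorus and cutoffs of 2.0 and 2.4 mmol/L. Expect a wide interval, roughly threefold either side of the estimate. An interval clearly above one, supported by those checks, indicates higher odds of 28-day death at comparable age, sex and measured kidney function. An interval spanning one is inconclusive. Don't read the odds ratio as a risk ratio, a validated threshold or evidence that lowering phosphorus would help.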